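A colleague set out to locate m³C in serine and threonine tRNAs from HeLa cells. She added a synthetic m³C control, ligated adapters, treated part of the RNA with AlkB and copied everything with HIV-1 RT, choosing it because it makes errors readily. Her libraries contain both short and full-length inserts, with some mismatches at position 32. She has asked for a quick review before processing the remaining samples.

The enzyme was chosen for its overall error rate, which says little about what happens opposite m³C. Some short inserts may be stops at that base. ProtoScript II, M-MuLV parentage notwithstanding, tends to stall less there while misincorporating slightly more. She should repeat the control with it for one hour at 42 °C, using the supplied buffer, 1 mM dNTPs and 10 mM DTT. Because this advantage is not established across sequences and buffers, she should score both enzymes by mutated read-through reads over all reads reaching the site, counting stops.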